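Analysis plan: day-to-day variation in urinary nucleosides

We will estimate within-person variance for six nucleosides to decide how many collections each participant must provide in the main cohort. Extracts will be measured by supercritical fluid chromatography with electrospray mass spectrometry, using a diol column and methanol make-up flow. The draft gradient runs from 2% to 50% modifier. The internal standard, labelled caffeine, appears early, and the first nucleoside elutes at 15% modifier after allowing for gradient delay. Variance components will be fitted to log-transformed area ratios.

The gradient will start at about 11% modifier, a few points below what the first nucleoside needs. The drafted 2% retains caffeine better, but elutes it in nearly pure CO2, where the spray can pulse despite make-up flow. Its area can then fluctuate while its retention time holds steady.

That fluctuation would enter every ratio, inflate within-person variance and lead us to request unnecessary collections. For independent errors, relative standard deviations (RSDs) combine as RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²).

Because support for a higher start is preliminary, we will first inject spiked pooled urine six times each at 11% and 2%. We will compare RSDs for the raw standard area, the nucleoside areas and the ratios. Scatter restricted to early peaks will be taken as a sign of pulsing.

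We will adopt 11% if precision is at least as good, the nucleosides remain resolved and caffeine clears the solvent front. If caffeine merges with the front, or normalisation worsens precision, a labelled nucleoside eluting among the analytes will replace it before participant samples are run.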